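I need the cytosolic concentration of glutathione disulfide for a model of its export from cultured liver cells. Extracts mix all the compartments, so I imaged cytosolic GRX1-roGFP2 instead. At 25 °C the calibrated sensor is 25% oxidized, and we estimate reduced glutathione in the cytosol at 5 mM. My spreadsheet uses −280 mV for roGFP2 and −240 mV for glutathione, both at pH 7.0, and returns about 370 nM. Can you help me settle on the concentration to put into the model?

Your concentration is probably about twice too high, because the spreadsheet gives the fusion the midpoint of free roGFP2. An N-terminal glutaredoxin can make that midpoint roughly 10 mV more negative. Its catalytic role does not prevent this, since attachment changes the sensor protein itself. Concentration depends exponentially on potential, so the small offset matters.

Start by replacing −280 mV with −290 mV. The potential referred to pH 7.0 is then E = −290 + 12.85 ln(0.25/0.75), or about −304 mV.

Next, calculate the disulfide concentration as [GSSG] = [GSH]² × exp[(E + 240)/12.85], with concentrations in mol/L. For 0.005 mol/L reduced glutathione, this gives about 170 nM. Both couples have approximately the same pH dependence near neutrality, so keep both on the pH 7.0 scale.

Finally, rerun the model with midpoints a few millivolts to either side, because support for the fusion value is thin. If your conclusion changes, titrate your purified construct beside free roGFP2 in DTT redox buffers and use the fitted midpoint.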